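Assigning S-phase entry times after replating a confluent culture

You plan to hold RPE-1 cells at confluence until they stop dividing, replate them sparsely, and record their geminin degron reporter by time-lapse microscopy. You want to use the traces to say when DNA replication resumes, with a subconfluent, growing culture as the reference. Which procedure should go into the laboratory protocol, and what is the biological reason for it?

Calibrate the traces against EdU. Record replated and growing cells in parallel with one onset rule. While cells are entering S phase, end with a 15-minute pulse of 10 μM EdU. Fix, stain and match cells to traces. Plot median EdU against binned time since onset, with over 50 cells per bin. Compare where the curves clearly exceed background, using one criterion, and check replicate agreement.

The reason is that onset marks APC/C-Cdh1 inactivation. This roughly coincides with the start of synthesis in cycling cells, but precedes detectable median EdU by about an hour in MCF10A cells in their first cycle after mitogen starvation. Why is unknown. Replication may start late, or start on time but too slowly or in too few cells to shift the median. The hour has limited support, and no lag is established for RPE-1 or contact inhibition, so don't borrow it.

If both curves rise at onset, apply no correction. If yours lags, try adding your measured delay to estimate when the population's synthesis becomes detectable. Until you have shown coincidence, record onset as APC/C-Cdh1 inactivation.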